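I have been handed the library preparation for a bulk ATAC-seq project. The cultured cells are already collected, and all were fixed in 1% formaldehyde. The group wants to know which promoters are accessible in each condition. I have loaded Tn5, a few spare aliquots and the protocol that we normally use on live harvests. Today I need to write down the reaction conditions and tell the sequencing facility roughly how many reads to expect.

First I should change the tagmentation from 37 °C to 55 °C, for 30 minutes without shaking. With native nuclei that would make transcription start site (TSS) enrichment worse, but crosslinked nuclei respond in the opposite direction, improving roughly 1.5-fold. Perhaps the crosslinks protect chromatin from heat, though that is only a guess.

What am I giving up? Enhancer coverage will dip slightly, which I can accept for a promoter question. Any benefit at CTCF sites is too uncertain to count on. The real expense is extra mitochondrial DNA. My request to the facility must be at least the nuclear reads required divided by one minus the mitochondrial fraction, so I will provisionally double it.

I cannot assume that every cell type behaves this way, since little is known. The spares can go through both temperatures, and I will read TSS enrichment, mitochondrial share and nuclear reads in pooled peaks side by side. Reads in peaks alone would probably suggest a tie. Whichever setting I then adopt applies to the whole project.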